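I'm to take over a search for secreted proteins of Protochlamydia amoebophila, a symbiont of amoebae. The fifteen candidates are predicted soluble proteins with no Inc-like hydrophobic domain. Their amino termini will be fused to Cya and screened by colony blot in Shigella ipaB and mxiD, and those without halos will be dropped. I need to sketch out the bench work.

Dropping candidates would rest on missing halos alone. With Inc fusions in Shigella, most halo-negatives are secreted in broth. Whether that extends to non-Incs is unknown, so I'll check before discarding any.

I'll grow each halo-negative in both strains and blot exponential-phase pellets and 25-fold concentrated supernatants for Cya, requiring cAMP receptor protein to stay cell-bound and ipaB to release IpaD. I'll weigh bands against expression, ignoring traces of very abundant fusions. Any candidate with a clear share in the ipaB supernatant alone stays in the project.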